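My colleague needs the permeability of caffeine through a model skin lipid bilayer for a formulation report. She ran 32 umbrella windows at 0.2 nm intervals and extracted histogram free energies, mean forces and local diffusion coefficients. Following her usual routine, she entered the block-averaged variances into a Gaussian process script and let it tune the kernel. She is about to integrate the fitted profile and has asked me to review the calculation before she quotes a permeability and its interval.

A permeability taken straight from this fit could be badly wrong, because 1/permeability = ∫exp[G(x)/RT]/D(x) dx. Near room temperature, an error of about 6 kJ/mol across the main barrier changes the answer roughly tenfold.

The weak point is using block variances as the entire noise. They measure sampling error, but residuals also reflect an imperfect kernel, numerical error and neglected correlations. Without room for those, the fit can collapse its length scale and distort G. She should refit with the noise inferred.

1. Construct the covariance K of values and derivatives from k = w² exp[−(x−x′)²/(2ℓ²)].
2. Use C = K + blockdiag(σf²I, σd²I) with a little jitter. One unknown σf serves every histogram value, and one unknown σd serves every force.
3. Give ln ℓ, ln w, ln σf and ln σd wide normal priors based on the spacing and the observed energies and forces. Permit noise far beyond the block estimates.
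4. Integrate out window constants through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, with H holding window indicators for values and zeros for forces.
5. For data y, add the log priors to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Explore this with four dispersed No-U-Turn chains, starting with 500 warmup steps and 1,000 draws, until R̂ is under 1.01 and effective sample sizes exceed 200.
6. Report the mean profile, summing the within-draw and between-draw covariances. For each parameter draw, also generate a conditional profile, zero it in bulk water and integrate it. These permeabilities give the interval, into which uncertainty in D should also be propagated.

Before signing off, I would look for separate modes or ℓ far under 0.2 nm, compare well-sampled stretches with weighted histogram analysis, and confirm that fewer windows and shorter runs increase uncertainty. The approach has had little testing across systems, and its intervals tend to run small. Sparse windows also let the zero prior mean lower the barrier, inflating permeability.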